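A dead yeast cell can glow red. When mating pheromone is combined with concentrated sorbitol, many cells die, by an unknown mechanism. If two pathways are being followed with red and green reporters, the corpses suggest that one response excludes the other.

A dying rat neuron, similarly, extends no axon. A fragment that pulls the protein AKAP9 off the Golgi reduces survival over several days, so long recordings exaggerate how specifically it blocks regrowth. In each case, injury produces the very observation being scored.

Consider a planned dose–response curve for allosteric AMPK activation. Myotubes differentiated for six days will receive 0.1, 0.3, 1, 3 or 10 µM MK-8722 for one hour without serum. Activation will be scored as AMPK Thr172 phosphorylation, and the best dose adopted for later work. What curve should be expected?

This score, too, can be raised by harm, so choosing its maximum may select for harm. Phospho-Thr172 corresponds to the red glow and the missing axon. It should stay near baseline below 1 µM and climb above that, partly because high doses cause energy stress and recruit AMP. The apparent winner will probably be 10 µM, which impairs respiration, while useful doses look inactive. Excluding dead cells, as one would for yeast or neurons, achieves nothing because these cells remain alive.

Score the substrates phospho-ACC and phospho-raptor instead, and include phenformin as a benchmark for stress. Keep Thr172 as a warning, though it is not proof, since drug binding also protects the site from phosphatases. Adopt the lowest dose that phosphorylates the substrates strongly while barely moving Thr172, normally about 1 µM or less.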